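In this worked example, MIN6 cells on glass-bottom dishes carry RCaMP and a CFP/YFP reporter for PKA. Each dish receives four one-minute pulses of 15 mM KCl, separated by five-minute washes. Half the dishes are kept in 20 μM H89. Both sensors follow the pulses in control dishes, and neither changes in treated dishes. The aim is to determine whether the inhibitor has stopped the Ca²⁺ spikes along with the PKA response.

Answering requires a more sensitive indicator, because RCaMP can remain flat under H89 while spikes continue. The likely reason follows from occupancy, approximately Cⁿ/(Kdⁿ + Cⁿ) at calcium concentration C. Taking n = 2, a rise from 50 to 150 nM uses about 2% of an early RCaMP's range (Kd near 1 μM) but 40% of YC-Nano50's (Kd near 50 nM).

1. Prepare sister dishes expressing YC-Nano50 and RCaMP. Exclude the PKA reporter, whose fluorophores overlap with YC-Nano50's.
2. Repeat the four pulses with and without H89, adding it beforehand and with every wash.
3. Normalize the background-subtracted yellow/cyan ratio and red intensity to baseline. Verify that both track every control pulse.
4. Identify spikes as reversible, pulse-locked YC-Nano50 rises larger than those from buffer alone.

A response confined to YC-Nano50 means that spikes persist in the parallel cells and escape RCaMP. If both are silent, rule out resting saturation of YC-Nano50 before reporting no detectable spikes. The supporting evidence is narrow and uncalibrated, and matching peaks from a saturable sensor do not prove equal amplitudes.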